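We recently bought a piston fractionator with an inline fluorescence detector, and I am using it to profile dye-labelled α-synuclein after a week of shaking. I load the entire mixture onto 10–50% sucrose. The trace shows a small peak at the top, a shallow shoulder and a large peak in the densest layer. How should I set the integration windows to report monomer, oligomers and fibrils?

No window can separate fibrils from dense oligomers that may share that last peak. First pellet fibrils in sucrose-free buffer at 100,000g for 30 minutes, which can leave such oligomers suspended. Measure s, supernatant concentration over total concentration. Then profile the supernatant (113,000g, 4 hours) and find m, the share of recovered protein running with fresh monomer. Fibrils are 1 − s, monomer is s × m, and oligomers are the remainder. Support comes mostly from one γ-synuclein variant, so verify the spin with preformed fibrils and microscopy.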